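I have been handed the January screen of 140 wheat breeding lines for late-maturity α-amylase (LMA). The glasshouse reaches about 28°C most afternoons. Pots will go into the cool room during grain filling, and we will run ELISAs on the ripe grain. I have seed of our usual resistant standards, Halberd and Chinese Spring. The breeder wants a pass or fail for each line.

What should define a pass? Both standards are tall wheats with 7B (LMA-1) resistance, which can give way under a summer shock. If they rise, my cutoff rises and susceptible lines slip through. Our heat is no protection: alone it suppresses LMA in semi-dwarfs, but followed by chilling it can amplify expression.

So I need Hartog and Janz, which normally stay low after shock. I'll replicate them, both standards, and susceptible tall and semi-dwarf checks, each with and without chilling. I'll start about 28 days after anthesis and record the temperature drop.

The run counts only if shocked Hartog and Janz stay near their unshocked readings, with shocked susceptibles clearly higher. Otherwise I repeat it. My cutoff will be the mean plus three standard deviations of log optical density from those two shocked negatives, a convention I must validate here.

Labs disagree about this effect, so the paired Halberd and Chinese Spring pots will show whether we have it. I'll retest narrow tall failures, and regrow summer-only failures unshocked at 22–23°C days and 15°C nights, because summer can reorder lines.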